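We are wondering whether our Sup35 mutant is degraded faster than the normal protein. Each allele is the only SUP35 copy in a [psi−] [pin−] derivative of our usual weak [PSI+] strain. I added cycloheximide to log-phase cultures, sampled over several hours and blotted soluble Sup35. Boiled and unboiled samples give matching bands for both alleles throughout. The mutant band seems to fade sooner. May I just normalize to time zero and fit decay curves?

Yes, the ordinary decay analysis suits these strains. A fading soluble band needs a different reading when cells contain prion aggregates, particularly a weak variant. Those aggregates continue to take up monomer after translation stops, so soluble protein can disappear without being degraded, and increased release can hide behind a flat signal.

Your cells are [psi−], and the agreement between boiled and unboiled samples confirms that there is no appreciable SDS-resistant pool. There are no prion polymers to take up or return Sup35, so you do not need a guanidine arm to separate those processes.

Load equal culture volumes, keep the signals within the linear range of detection, and divide each by its own time-zero value. If the decay looks exponential, fit ln(fraction remaining) = −kt for each independent culture and calculate the half-life as ln(2)/k. Compare k between alleles, with confidence intervals. If the wild-type band barely fades, report its half-life as longer than the observation period. A reliably larger k for the mutant supports faster degradation under cycloheximide.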